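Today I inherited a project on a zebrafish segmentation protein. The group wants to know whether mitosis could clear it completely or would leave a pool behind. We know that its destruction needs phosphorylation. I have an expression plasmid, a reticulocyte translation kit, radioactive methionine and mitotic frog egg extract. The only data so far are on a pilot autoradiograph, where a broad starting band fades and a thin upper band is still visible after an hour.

Normally I would pipette the translation straight into extract and call the remainder stable, but that assumes the kit added no phosphates. Reticulocyte kinases can add them. If moderate phosphorylation condemns my protein while extensive phosphorylation shelters it, I could be enlarging that leftover pool myself. This is known for just one muscle factor, so I need a direct comparison.

I will hold back untreated translation and strip a second aliquot with alkaline phosphatase beads for 30 minutes at 37°C, titrating until it runs as its fastest band. A third gets plain beads. Each then goes through a 6 kDa desalting spin column in 20 mM Tris-HCl, pH 7.5. Using beads lets me keep phosphatase out of the extract.

With counts and lysate matched, I will dilute each tenfold into one extract at 25°C and follow total lane signal, relative to the start, for an hour. If stripping delays the upper band and shrinks the remainder, my preparation inflated the pool. If nothing changes, I can skip stripping. Persistence in embryos would need its own test.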